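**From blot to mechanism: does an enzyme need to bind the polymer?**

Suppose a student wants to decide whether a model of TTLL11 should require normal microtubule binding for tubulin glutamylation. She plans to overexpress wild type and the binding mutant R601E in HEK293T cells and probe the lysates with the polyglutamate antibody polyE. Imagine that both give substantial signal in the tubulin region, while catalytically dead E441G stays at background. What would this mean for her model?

A hasty reading would declare normal binding dispensable, and it would be wrong. R601E and I594W glutamylate tubulin poorly because they bind microtubules poorly. Their lanes nevertheless retain an unidentified polyE band between α- and β-tubulin, probably a separate protein that TTLL11 can modify without normal microtubule binding. Pooling the region, or reading this band as β, credits its signal to tubulin. A clean E441G lane offers no protection, since it shows that the signal needs catalysis without showing which protein carries it.

The model should be tested as follows.

1. Prepare empty-vector, wild-type, E441G, I594W and R601E samples, with the enzymes at similar levels.
2. Cast a 10% resolving gel from a stock of 40% acrylamide and 0.54% w/v bis, in 375 mM Tris-HCl, pH 9, with 0.1% SDS (Sigma L5750). Add a 3.5% stacking gel in 125 mM Tris-HCl, pH 6.8, with 0.1% SDS.
3. Run for 80 minutes at 150 V in 50 mM Tris-HCl, 384 mM glycine and 0.1% SDS.
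4. Blot with polyE, and establish the positions of α and β with an antibody against each.
5. Measure the three bands individually. Calculate tubulin activity as (α polyE + β polyE) / loading signal, relative to wild type.
6. Verify that I594W weakens both tubulin signals and retains the middle one. If it resembles wild type, re-examine assignment and expression. If only two bands appear, the third could overlap either, so both must fade before they are trusted.

A middle band of equal strength in the negative controls is ordinary background, but one that needs active TTLL11 cannot be subtracted away using those lanes. If tubulin antibodies recognise it, it may be a minor tubulin form and is still scored apart.

Both mutants retain some binding, so they do not show what an enzyme with none would do. The student should judge her model on α and β alone, and keep the binding requirement if those signals fall.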